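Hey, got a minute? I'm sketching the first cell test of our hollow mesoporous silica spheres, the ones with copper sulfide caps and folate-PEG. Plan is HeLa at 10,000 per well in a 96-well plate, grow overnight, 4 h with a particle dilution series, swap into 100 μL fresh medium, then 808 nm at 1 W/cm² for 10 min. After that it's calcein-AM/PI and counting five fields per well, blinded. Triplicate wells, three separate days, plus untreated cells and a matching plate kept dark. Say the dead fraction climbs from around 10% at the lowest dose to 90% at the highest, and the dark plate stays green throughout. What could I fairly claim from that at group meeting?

Let's follow one cell. For four hours, particles settle on it and some get swallowed. The medium swap removes the loose ones, so it meets the laser with whatever is stuck or inside. Could the beam alone kill it? A few millimetres of medium absorb roughly 1% or less at 808 nm, which gives little warming. Our lowest dose also gets the full beam with only 10% death, so light alone can't explain 90%.

Our cell also waits. If we irradiate wells singly, the plate could spend hours cooling and turning alkaline on the bench. To fake our curve, that stress would have to be lethal and track dose. A dark plate that shares the wait and stays green rules that out, so we keep the plates together and mix up the dose order.

Then comes staining. A badly injured cell loses calcein and admits PI, but a mildly injured one may stay green and die tomorrow, and a dead one may wash away. Those effects mostly make us undercount killing, so they wouldn't create this rise. We just stain gently at a consistent interval.

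At group meeting, we can fairly claim that the particles kill HeLa cells in a dose-dependent, light-dependent way, reaching about 90% at 1 W/cm² for 10 minutes, with no evident acute dark toxicity over this range. That fits photothermal killing by copper sulfide, though we haven't separated heat from reactive oxygen species or tested whether folate contributes to uptake.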